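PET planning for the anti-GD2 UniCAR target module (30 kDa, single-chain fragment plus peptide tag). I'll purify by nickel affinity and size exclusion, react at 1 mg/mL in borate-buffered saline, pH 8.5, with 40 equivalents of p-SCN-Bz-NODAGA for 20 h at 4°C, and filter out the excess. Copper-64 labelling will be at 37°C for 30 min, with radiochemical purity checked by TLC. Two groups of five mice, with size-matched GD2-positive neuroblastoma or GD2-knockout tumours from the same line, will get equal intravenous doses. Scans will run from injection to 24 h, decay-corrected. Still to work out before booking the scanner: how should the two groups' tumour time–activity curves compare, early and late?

The scanner sees copper-64 wherever it is, so I first ask what a tumour without GD2 would show. It would contain tracer in its blood and interstitial space, rising early and then washing out. A 30 kDa protein should clear largely through the kidneys over the first few hours. Size-matched knockout tumours from the same line should represent that background well.

Could conjugation hide the specific signal? Isothiocyanates react with lysines and the amino terminus, so a chelator could obstruct the binding site. Forty equivalents sounds heavy, but the protein is only about 33 µM, the reaction is cold, and many amines remain protonated at pH 8.5. I would expect roughly one to three chelators per molecule, spread over several sites. Erasing the contrast would require most labelled molecules to lose binding, which is unlikely without an unusually reactive, essential lysine. Modification of the peptide tag could affect UniCAR recognition, but tumour uptake doesn't depend on that. A quick binding assay on the two cell lines would confirm activity.

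I also wonder about copper held loosely by the histidine tag, since released copper can accumulate in tumours regardless of GD2. NODAGA binds copper much more stably and labels well under these conditions, so I expect this fraction to be small. Including EDTA in the TLC check would reveal it, and it would affect both groups.

I therefore expect similar curves during the first minutes, when delivery dominates, followed by separation over roughly one to several hours as blood activity falls. The GD2-positive tumours should retain more activity, while the knockouts wash out towards background. By 24 h, absolute uptake will probably have declined in both, with the positive tumours still higher. I would book dynamic imaging for the first hour or two, then scans around 4–6 h and 24 h.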